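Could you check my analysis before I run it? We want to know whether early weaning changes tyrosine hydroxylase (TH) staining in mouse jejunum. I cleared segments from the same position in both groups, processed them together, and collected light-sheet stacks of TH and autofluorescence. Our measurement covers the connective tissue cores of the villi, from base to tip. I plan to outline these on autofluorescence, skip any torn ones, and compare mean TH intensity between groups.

Your plan suits the question, so go ahead with it.

An autofluorescence outline can mislead when the target is the gut wall. The outer muscle may peel off almost invisibly and take the myenteric plexus along, lowering the signal. Bright axon bundles arriving from the mesentery may also fall inside the outline and raise it. Wall measurements therefore need a 3D surface inspection, followed by trimming to intact tissue free of those bundles.

You are measuring villus cores, which project into the lumen. Neither the outer muscle nor the arriving bundles lie within them, so that trimming would not improve your measurement.

1. Code the files so that you cannot tell the groups apart.
2. Outline undamaged cores on autofluorescence, using one sampling rule throughout.
3. Sum the original TH signal inside the outlines and divide by their volume.
4. Compare the groups using one value per mouse.

Report the result as TH intensity, which reflects both enzyme content and axon abundance. To claim a change in fiber density, also measure fiber length in the same cores.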